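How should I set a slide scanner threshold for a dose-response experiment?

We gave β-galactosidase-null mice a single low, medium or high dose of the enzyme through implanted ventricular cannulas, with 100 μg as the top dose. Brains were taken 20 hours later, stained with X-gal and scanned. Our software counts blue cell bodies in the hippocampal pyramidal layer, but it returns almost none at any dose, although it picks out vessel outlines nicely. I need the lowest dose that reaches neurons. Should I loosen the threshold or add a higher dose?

Repeat the collection at 48 hours or later before doing either. Outlined vessels with unstained neurons are what you would expect at 20 hours, even from an effective dose. Cerebrospinal fluid moves quickly and enzyme is measurable across the brain within a day, but visible activity in hippocampal neurons can take two days to develop. Slow transport through tissue is a possible, untested explanation.

Your present slides therefore cannot rule out any dose, and a looser threshold risks counting background or perivascular color as neurons. Set up the repeat like this.

1. Keep the doses, and harvest the main cohort for each at 48 hours. If you can afford another cohort, place it at 72 to 96 hours as a precaution against slower arrival. You need no more first-day animals.

2. Estimate decay using fraction remaining = 2^(−t/H), with t as time since uptake and H as intracellular half-life. H is around nine days in fibroblasts, which implies losing only about a quarter over four days. The neuronal value could be different.

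3. Give the software separate masks for vessels and for neuronal layers, including CA3. Set background with untreated null mice, and confirm on wild-type sections that it recognizes the neuronal pattern.

4. Compare doses at matching times. Wherever signal is still confined to the vessel mask, sample later before calling that dose ineffective.

5. Run a Western on leftover unfixed tissue. If most of the enzyme is about 20 kDa smaller than what you infused, that supports lysosomal processing. You still need the images to say which cells contain it.

Treat 48 hours as a starting point. Support for it is qualitative and limited to the hippocampus at your top dose, and neither the peak nor the duration is established. The later cohort is how you would check whether your lower doses need longer.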